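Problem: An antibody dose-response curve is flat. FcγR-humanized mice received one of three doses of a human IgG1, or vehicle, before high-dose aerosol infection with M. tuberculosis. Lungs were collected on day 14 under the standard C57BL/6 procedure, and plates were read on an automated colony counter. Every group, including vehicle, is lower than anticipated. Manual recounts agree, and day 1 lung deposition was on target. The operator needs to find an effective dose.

The usual response is to add more antibody and keep the schedule, but that leaves the low vehicle burden untouched. This line can run below wild-type mice at two weeks, even after a high-dose aerosol, and become comparable by four. An early harvest may therefore compress differences between doses.

Repeat the series with lungs collected around day 21. Give each group its assigned dose on day −1 and again on day 10 to sustain exposure. Anti-human IgG responses generally emerge at four to five weeks, so they should not force an earlier finish. Check them in paired baseline and terminal sera.

This timing has support from only one laboratory, using Erdman. To verify it locally, infect untreated mice of both strains together and sample seven or eight per strain at weeks two, three and four. Use the earliest week when humanized counts approach wild-type counts and lie well above detection. Interpret a flat curve only after confirming that the vehicle group left room for a measurable reduction.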